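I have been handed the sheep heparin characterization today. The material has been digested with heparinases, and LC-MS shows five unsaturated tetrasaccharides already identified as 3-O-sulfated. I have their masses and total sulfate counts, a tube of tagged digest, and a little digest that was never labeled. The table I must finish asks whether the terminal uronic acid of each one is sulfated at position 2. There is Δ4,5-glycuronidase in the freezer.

Glycuronidase alone cannot fill this column. Cleavage would support a free 2-OH, but these tetrasaccharides often survive without any 2-O-sulfate. I need to treat an aliquot with Δ4,5 2-O-sulfatase and compare it with an untreated one. I will look for each parent shrinking while a product 79.96 Da lighter grows at another retention time. Then I will check the untagged compounds against standards of both types, since terminal 2-O-sulfation lowers the maximum near 232 nm by about 2 nm. Wherever those two tests disagree, I will write "tentative."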